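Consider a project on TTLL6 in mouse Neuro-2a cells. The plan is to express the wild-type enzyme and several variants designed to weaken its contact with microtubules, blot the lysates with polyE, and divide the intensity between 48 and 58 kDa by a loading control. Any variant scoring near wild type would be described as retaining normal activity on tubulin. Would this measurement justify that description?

Start from what the antibody sees. PolyE recognises glutamate chains, whichever protein carries them. After background subtraction, the window therefore contains

S = A + B + X,

where A and B are the signals on α- and β-tubulin, and X is anything else that migrates there. With equal loading, the planned comparison is

(A + B + X) for the variant / (A + B + X) for wild type.

This equals the tubulin ratio only if X is negligible or changes in proportion to A + B. If X holds steady while A and B fall, the ratio is pulled towards one.

Such a persistent signal occurs in HEK293T cells overexpressing TTLL11. An unidentified band between α and β remains with the binding mutants I594W and R601E, while tubulin glutamylation falls markedly. For TTLL6 in Neuro-2a cells, this is a risk to check, and the equation shows how.

1. Establish the range of each term. Include empty vector, wild type, a catalytically dead enzyme and a known binding-defective variant, with the enzymes at similar expression. Subtracting the negative controls removes only the part of X that is independent of enzyme activity.
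2. Separate the terms. Cast a 10% gel from a stock of 40% acrylamide and 0.54% w/v bis, in 375 mM Tris-HCl, pH 9, with 0.1% SDS (Sigma L5750). Add a 3.5% stack in 125 mM Tris-HCl, pH 6.8, with 0.1% SDS. Run for 80 minutes at 150 V in 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS.
3. Assign the terms. Probe with polyE and with antibodies to each tubulin subunit, since counting down from α could substitute X for B.
4. Measure A, B and any intervening band separately. If none is visible, confirm that both A and B fade with the binding-defective control, as X could lie under either.
5. Calculate (A + B) / L, where L is tubulin loading, and divide by the wild-type value.

Base the claim of normal tubulin activity on that last ratio.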